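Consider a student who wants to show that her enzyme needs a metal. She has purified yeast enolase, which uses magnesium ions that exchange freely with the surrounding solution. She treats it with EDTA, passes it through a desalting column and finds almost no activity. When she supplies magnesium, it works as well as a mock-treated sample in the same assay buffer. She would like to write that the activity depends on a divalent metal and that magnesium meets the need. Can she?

Yes, she can. There are enzymes for which this experiment needs more thought, because the way you extract a tightly held metal affects whether activity returns. The peptidase domain of collagenase T can recover from overnight EDTA when given zinc plus calcium, yet stay impaired after phenanthroline with either ion or both. It also keeps considerable activity after chelation. Reports on that behavior are mixed, so with such a protein you would test both chelators yourself.

But notice how her enzyme holds its magnesium. The ions come and go freely, so EDTA only has to capture them in solution. There is no buried zinc to extract, and the return to the mock's rate shows that the treatment did no lasting harm. She has no reason to look for another chelator or a second missing ion.

She should finish in the ordinary way, by repeating the measurements, subtracting the enzyme-free blank and expressing each rate relative to the mock with magnesium. Her conclusion stands as written.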